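This guidance is for planning or interpreting cysteine modification in a channel pore, especially when using pH to test whether charged or neutral MTSEA reaches the site. The usual bimolecular assumption, that rate is proportional to active reagent concentration, can overestimate the slowing severalfold. At a pore cysteine in closed TRPV1 channels, modification tracks the charged form, yet raising 2 mM external MTSEA from pH 7.4 to about 10 cuts that form at least tenfold and only halves the rate.

The reaction there is probably nearly saturated, although extra cysteine thiolate or altered gating at high pH could offset some of the loss. A rate ceiling might reflect a slow conformational change that exposes the cysteine, or reagent that occupies the pore and then reacts slowly.

Check proportionality by measuring the modification time constant, τ, with fresh 2 and 0.1 mM MTSEA at pH 7.4. If τ rises much less than 20-fold, first try fitting τ ≈ τmin × (1 + K/C), where C is the active concentration, τmin is the intercept against 1/C, and K is the slope divided by the intercept. Use the fit if it predicts τ at a third concentration, and otherwise work where rate is proportional to concentration.

Correct for rundown, for example by alternating sweeps with and without reagent, and measure inhibition after washout to exclude reversible block. One way to scavenge reagent crossing the membrane is to include 40 mM L-cysteine in intracellular solution made daily.

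One way to identify the active species is to repeat both concentrations near pH 10 and plot τ against the inverse concentration of each form, favoring the one that better accounts for the trend. Calculate the charged fraction as 1/(1 + 10^(pH − pKa)), with a pKa of 8.5. Measure the final pH with a meter, since the drop from pH 7.4 is tenfold at 9.5 but thirtyfold at 10.0. Before interpreting an open-to-closed rate ratio as accessibility, dilute until the rates respond and check that the ratio holds.

The weak response to pH is known for MTSEA at position 679 of closed rat TRPV1, so do not assume twofold slowing for other sites, states or reagents. Ordinary scaling holds for Ag+ up to 50 nM at that same cysteine, open or closed. Wherever a 20-fold dilution slows modification about 20-fold, it also holds over that range at that pH. By default, include a dilution at fixed pH before predicting rates or interpreting a pH shift.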